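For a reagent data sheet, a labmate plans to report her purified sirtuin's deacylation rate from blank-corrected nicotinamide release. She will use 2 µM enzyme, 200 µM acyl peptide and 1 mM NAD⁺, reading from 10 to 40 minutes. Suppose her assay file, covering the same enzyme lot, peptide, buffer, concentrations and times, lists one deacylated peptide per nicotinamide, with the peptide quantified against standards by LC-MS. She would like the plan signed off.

The question for a reviewer is whether nicotinamide can stand in for product in this particular reaction. It cannot simply be assumed to. When purified Sirt4 acts on hydroxymethylglutaryl CPS1 peptide, release exceeds the deacylation measured by mass spectrometry by a factor of two to three, and background subtraction does not reconcile them. The same enzyme gives matching values with acetyl-CPS1, so the relationship has to be established for the substrate in hand.

Her file does exactly that. It ties nicotinamide one to one to directly measured product, and the standards account for differences in detector response. Her planned run also stays within the times and concentrations covered. Whatever produces the Sirt4 mismatch, it gives her no reason to apply a correction or repeat the calibration.

She should subtract her usual blank, fit the linear part of the time course and divide the slope by the enzyme concentration. The plan is approved as written, and the result goes on the data sheet as the deacylation rate.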